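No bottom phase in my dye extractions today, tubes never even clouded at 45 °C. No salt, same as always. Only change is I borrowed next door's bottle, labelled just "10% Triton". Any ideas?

That bottle is most likely Triton X-100, which clouds at about 65 °C. Your method sounds like it uses X-114, which clouds at about 23 °C and separates readily at 45 °C without salt.

1. Ask next door what they made it from, or dilute a little to 1% in water and warm it. X-114 will be milky by 30 to 35 °C, while X-100 stays clear until the mid-60s.
2. If it's X-100, make fresh X-114 stock. Weigh out 1.0 g, dissolve it in cold water and make up to 10 mL for 10% w/v.
3. If it behaves like X-114, check your bath with a thermometer and run a reagent blank. If that stays clear, suspect a dosing error or ionic detergent contamination, since even a little SDS raises the cloud point sharply.

If you can't get X-114, X-100 can work at about 80 °C for 15 to 20 minutes, or cooler with added sodium sulfate. Your dye needs to tolerate the heat, and you'll need fresh standards and a recovery check.

Keep today's tubes, as the same heating may rescue them. Try one first, and let it settle in the bath, because the phases can remix as they cool in the centrifuge. Simply adding X-114 is unreliable, as the mixture clouds at an intermediate temperature.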